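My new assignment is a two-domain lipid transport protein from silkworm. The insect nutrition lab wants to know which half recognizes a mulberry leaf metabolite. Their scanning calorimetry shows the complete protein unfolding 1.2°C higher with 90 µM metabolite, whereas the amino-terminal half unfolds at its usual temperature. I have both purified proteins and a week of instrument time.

Weak, indiscriminate contact with a hydrophobic domain can move an unfolding temperature by a degree or two. Losing the shift with that domain therefore doesn't prove recognition, since detergent could do likewise. I should scan both proteins with 90 µM CHAPS against matched vehicle and see whether it imitates the metabolite. Other groups' findings disagree, and detergent might shift mine upward or downward, so I need to see how much and which way. I'll also book an independent binding titration. Unless that saturates with credible stoichiometry, I won't assign either half a site.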